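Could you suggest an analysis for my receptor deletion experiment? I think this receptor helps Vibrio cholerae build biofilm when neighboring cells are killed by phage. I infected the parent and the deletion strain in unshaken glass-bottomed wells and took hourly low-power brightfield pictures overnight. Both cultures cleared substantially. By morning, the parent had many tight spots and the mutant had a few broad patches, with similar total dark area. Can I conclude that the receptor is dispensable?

You cannot conclude that yet. Those broad patches may be aggregates that form after lysis without any matrix, in which case counting them would conceal a strong defect.

First, repeat the full time course with a strain deleted for essential matrix synthesis genes, both infected and uninfected. This matters most, because whatever that strain forms under phage should not count as biofilm. Support for this approach is limited to one phage and host, so see whether your null reproduces the patches.

Next, invert the pictures, normalize contrast locally, blur with a Gaussian, threshold at one value, and median-filter. Set an upper area bound below the null's aggregates and above the parent's mature colonies. Use it for all strains, add up inverted intensity in the surviving objects, and record the patches separately.

Finally, test fresh wells. The infected null should give almost nothing, while fused parental colonies and tiny mutant ones remain. Shift the bound slightly to check stability, and verify any defect with a matrix gene reporter. If size cannot separate the objects, stain the matrix.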